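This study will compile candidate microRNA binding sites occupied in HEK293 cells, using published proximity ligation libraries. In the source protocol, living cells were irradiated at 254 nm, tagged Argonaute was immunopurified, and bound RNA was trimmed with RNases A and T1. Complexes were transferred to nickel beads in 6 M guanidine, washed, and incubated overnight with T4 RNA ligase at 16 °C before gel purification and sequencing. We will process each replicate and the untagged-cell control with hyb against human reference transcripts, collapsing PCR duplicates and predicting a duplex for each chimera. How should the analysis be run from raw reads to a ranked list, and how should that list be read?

Ultraviolet light fixes RNA to Argonaute in living cells, and ligation joins a microRNA to the target fragment held in the same complex. RNAs meeting after lysis could also be joined, but the guanidine wash removes most uncrosslinked RNA beforehand, and immobilisation favours ligation within complexes. Random pairs should therefore be a minor background.

For each library, we will trim adapters, filter by quality and length, and collapse PCR duplicates, using random barcodes where available. We will run hyb against transcripts plus mature microRNAs, retaining reads with two confidently mapped, adjacent segments that no single contiguous alignment explains. After selecting microRNA–mRNA chimeras, we will extend target fragments by about 25 nucleotides to restore trimmed sequence, predict duplexes, and merge overlapping sites for each microRNA. Sites comparably represented in the untagged control will be removed, and indistinguishable microRNA family members grouped.

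Ranking will use the number of supporting replicates, then unique chimera count, then duplex energy. Seed class will be annotated without being required, and shuffled pairs will show how much pairing is expected by chance.

The list can be read as candidate sites occupied in these cells, with reproducible, well-paired entries the most secure and single reads provisional. Counts reflect abundance and capture efficiency as well as occupancy, so they do not measure affinity or repression. Because chimeras are rare, a missing site may still be bound.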